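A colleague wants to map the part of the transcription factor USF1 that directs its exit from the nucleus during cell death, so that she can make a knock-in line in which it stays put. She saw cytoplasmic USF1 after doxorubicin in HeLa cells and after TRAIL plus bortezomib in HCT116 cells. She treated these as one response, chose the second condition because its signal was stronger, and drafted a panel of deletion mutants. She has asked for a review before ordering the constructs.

The order should wait. Deletion mapping assumes that something recognizes USF1 and moves it. If the chosen treatment releases soluble nuclear proteins generally, there may be no exit signal to find, and mutants could differ merely through size or DNA binding. The stronger response is not necessarily the regulated one. At present, she has localization data with untested specificity.

She should add a comparator, and USF2 is a sensible choice because it is a nuclear paralog of similar size. However, the two form dimers and might be regulated together, in which case she needs an unrelated soluble nuclear protein. A histone or lamin could remain in place despite leakage and give false reassurance.

Most importantly, she should image target and comparator under both treatments in a single cell line, with identical labeling and sampling times that begin before rupture. Neither treatment can stand in for the other. The readout is C/(C+N), using background-corrected integrated intensities from cytoplasm and nucleus. She should weigh each change against untreated replicate variation and back it up by fractionating the native proteins.

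A treatment that moves only USF1 is selective relative to the comparator and is suitable for mapping. One that moves both gives no basis for seeking a signal unique to USF1. That outcome would not prove leakage, since one comparator says little about cause. An inert nuclear reporter would test it directly.

If the combination proves selective, she should apply TRAIL and bortezomib separately. For any selective condition, inhibitors and genetic tests should precede naming a pathway, and may suggest which regions to delete.

Finally, she can learn whether the knock-in is worth making by depleting USF1 under each treatment, scoring death, and attempting rescue with a mutant restricted to the cytoplasm. Both treatments belong in that experiment, because nonspecific release does not make a protein inactive.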